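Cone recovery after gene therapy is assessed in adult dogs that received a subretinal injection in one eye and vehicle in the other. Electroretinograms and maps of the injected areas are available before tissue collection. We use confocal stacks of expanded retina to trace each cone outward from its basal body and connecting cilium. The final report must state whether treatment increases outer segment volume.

1. Place both eyecups in 4% paraformaldehyde for 3 hours, then transfer them to 2% for 24 hours. This step matters most. The 15 minutes customary for mice lets dog outer segments fragment and swell irregularly, which could mimic or conceal recovery. No scale factor corrects that.
2. Punch matching areas only after fixation, then anchor and gel the neural retina. Use unfrozen tissue, because cryosections can show mild outer segment damage.
3. Denature with SDS for 90 minutes at 95°C. With this treatment, the extra fixation has no evident cost in expansion or ciliary protein position.
4. Compare cone arrestin and rhodopsin staining with unexpanded sections from the same eye. Tubulin cannot certify preservation, because cilia survive either schedule.
5. Measure expansion separately as final over initial gel diameter, normally near 4.2. Divide volumes by the cube of this factor, since expansion acts in three dimensions.
6. Compare treated and control eyes within each dog to limit variation between animals. Treat absolute volumes as approximate, because local expansion can differ and support for this fixation rests on visual assessment.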